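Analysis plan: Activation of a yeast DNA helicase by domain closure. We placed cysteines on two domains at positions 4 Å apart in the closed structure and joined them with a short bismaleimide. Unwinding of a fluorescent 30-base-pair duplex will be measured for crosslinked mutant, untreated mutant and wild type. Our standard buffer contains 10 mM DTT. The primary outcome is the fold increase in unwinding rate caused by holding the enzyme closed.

The usual first calculation divides the crosslinked rate by the untreated rate in standard buffer. That could badly understate activation, because such close cysteines can form a disulfide that holds the enzyme closed despite 10 mM DTT. A half-locked baseline caps apparent activation at twofold.

We will therefore expect locked behavior from untreated mutant, testing 10–500 nM enzyme and sampling within the first minute. The reference will be reduced, desalted and immediately crosslinked.

All three proteins will receive 0, 10, 25, 50, 100 and 150 mM fresh DTT, initially for 30–60 minutes at pH 8 and room temperature. A decline confined to untreated mutant will indicate disulfide opening, whereas a shared decline will indicate general inhibition. Opening may require over 50 mM, but that guidance comes from one helicase with an inferred disulfide.

Fold activation will be calculated at the lowest concentration and incubation time giving a low plateau in untreated/crosslinked activity, with DTT maintained in both reactions. We will verify reduction by mass spectrometry after acid quenching and denaturing alkylation.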